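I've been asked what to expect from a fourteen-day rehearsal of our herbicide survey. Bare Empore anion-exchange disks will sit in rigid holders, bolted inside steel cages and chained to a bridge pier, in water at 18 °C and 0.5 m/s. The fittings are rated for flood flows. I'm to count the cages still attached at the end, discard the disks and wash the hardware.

This leaves an unprotected material in service for a long time, and a collector that fails before retrieval can take the measurement with it. These disks can start losing integrity after about a week in such a river, for unknown reasons. That is why bare ones are kept to one to four days for herbicide work, while covered ones need their own limit, being halfway to equilibrium in as little as six days.

But to spoil a result, the damage has to reach something I measure. Mine is a count of cages. The disks bear none of the mooring load and will never be extracted, so they could come back in pieces without changing it. Given the fittings, I expect every cage to stay put. I'll deploy as written and count on day 14.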